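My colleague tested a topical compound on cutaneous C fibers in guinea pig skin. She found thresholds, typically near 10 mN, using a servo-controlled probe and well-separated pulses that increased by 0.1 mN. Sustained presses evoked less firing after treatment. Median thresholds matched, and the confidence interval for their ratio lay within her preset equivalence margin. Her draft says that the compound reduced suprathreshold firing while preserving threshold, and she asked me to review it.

Her conclusion stands. Matching medians can mislead when thresholds come from hand-held filaments, whose roughly twofold spacing can conceal a large shift. That situation calls for measuring force at the first spike on a continuous ramp. Her probe, however, advanced in controlled increments of about 1% of a typical threshold, so a meaningful rise would have spanned many increments. Her confidence interval also excludes the changes she had decided would matter. She should report the ratio, interval and increment size alongside the firing data, and submit without further recordings.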